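A hasty reader takes a clean spin diagnostic to mean that a calculated label for an excited hydrocarbon ring is reliable. In fact, a common method can pass that check and still make the ring look more antiaromatic than a fuller treatment does. Nobody has established why.

Similarly, antibodies from one rabbit cohort can give repeatable parasite inhibition, while another cohort given the identical vaccine differs in potency, again for unknown reasons. Each check stays inside one method or one sample, and misses the variation between them.

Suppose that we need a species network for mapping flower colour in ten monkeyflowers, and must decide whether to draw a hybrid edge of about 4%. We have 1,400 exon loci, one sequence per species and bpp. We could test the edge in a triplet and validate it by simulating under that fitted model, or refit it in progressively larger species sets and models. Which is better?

Simulating from a model stays inside its assumptions, and cannot expose what it omits. The simulation is our spin diagnostic, and the triplet our cohort. We could trust the edge too much, and wrongly attribute a shared colour to hybridisation.

Choose the refits. On the little evidence available, single-sequence support for a few percent can switch on or off with the species and other events included. Even the full set isn't a proven reference.

1. Start ten-species runs on random halves of the loci.
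2. Run several triplets, and sets of about five containing lineages with major gene flow.
3. Fit the larger sets with and without those major events.
4. Draw the edge only if Bayes factors stay above 100. Mark it unresolved if verdicts conflict.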